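The clear ring around a meropenem disk can be empty at 20 hours and dotted with colonies at 40. Among bacteria making certain enzymes that destroy this antibiotic, survivors can be slow to grow into view, so an overnight reading misses them.

Touch-insensitive worms huddle after washing, while normal worms set off promptly toward an odor. Scoring both at one hour gives the mutants less travel time and a staler gradient, which probably understates their attraction.

In both assays, a deadline suited to quick performers can make lateness look like inability.

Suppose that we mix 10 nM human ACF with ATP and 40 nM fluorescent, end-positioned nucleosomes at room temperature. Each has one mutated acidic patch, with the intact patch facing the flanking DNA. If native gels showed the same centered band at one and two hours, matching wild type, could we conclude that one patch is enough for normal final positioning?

Here too, observation ends once the normal case has finished, so anything slower goes unrecorded.

| Case | Deadline | What could be missed |
|---|---|---|
| Bacteria | Overnight | Late colonies |
| Worms | One hour | Late arrivals |
| Nucleosomes | Two hours | Travel beyond the center |

Unlike an empty ring, an unfinished sliding reaction can look like success. Drosophila ACF carries these nucleosomes through the center toward the far end, but with less enzyme than nucleosome, that second leg takes overnight to days, probably through slow equilibration. Human ACF may be faster, so the delay is a suspicion to test.

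The centered band could therefore be an intermediate, and the conclusion would be premature. Add samples at 4, 17, 48 and 90 hours, keeping a no-ATP control throughout. Run 100 nM ACF alongside, which should reveal the destination sooner. Accept a final position only when late samples several-fold apart in time agree and resemble the excess-enzyme result.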